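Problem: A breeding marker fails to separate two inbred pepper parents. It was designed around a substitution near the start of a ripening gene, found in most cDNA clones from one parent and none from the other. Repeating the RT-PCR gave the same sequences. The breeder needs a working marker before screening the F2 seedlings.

Likely cause: Both parents may carry duplicated first exons, with the substitution in one copy. Differences in their 5′ UTRs can let a primer favour a different copy in each parent, mimicking an allelic difference on every repeat.

Remedy: Amplify both parents' cDNA with two non-overlapping 5′ UTR forward primers, separately, against one 3′ UTR primer. Compare about twelve clones per reaction. Trace conflicting or recurring forms by sequencing the genomic locus, including upstream DNA, and then design a copy-specific marker. Start future parents with both primers.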